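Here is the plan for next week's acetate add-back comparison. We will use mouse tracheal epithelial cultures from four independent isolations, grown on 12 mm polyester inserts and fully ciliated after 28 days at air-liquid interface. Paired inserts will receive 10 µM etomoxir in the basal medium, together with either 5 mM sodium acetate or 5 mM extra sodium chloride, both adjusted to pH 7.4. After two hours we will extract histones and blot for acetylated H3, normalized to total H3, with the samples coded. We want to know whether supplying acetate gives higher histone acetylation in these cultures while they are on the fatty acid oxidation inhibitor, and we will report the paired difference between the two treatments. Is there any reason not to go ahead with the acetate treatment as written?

The comparison could fail if acetate ran out or arrived too slowly. Assuming 1 mL of basal medium, 5 mM supplies 5 µmol. An assumed half million cells, each million consuming a generous 0.2 µmol per hour, would use 0.5 × 0.2 × 2 = 0.2 µmol in two hours. Even five times that consumption would leave most of the supply. Acetate passes readily through the porous insert, and the fast-turnover acetyl groups on H3 exchange over minutes to tens of minutes, so two hours is a reasonable window.

Sodium, osmolarity or pH could instead produce a spurious difference. However, both arms receive the same sodium and essentially the same osmotic load, at the same pH. Acetic acid can acidify cells, but with a pKa near 4.8, only about 5 mM × 10^(4.8 − 7.4), or 13 µM, is protonated. Its entry should cause a small, transient disturbance in cells that buffer and regulate their pH.

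Etomoxir might seem likely to block use of the supplement, but it inhibits carnitine-dependent import of long-chain fatty acids into mitochondria. Acetate is converted to acetyl-CoA in the cytosol and nucleus without that step. The inhibitor's main off-target concerns arise at higher concentrations, and both arms receive the same dose.

The absence of an inhibitor-free arm would matter for a claim that acetate reverses an etomoxir-induced loss. The stated question is only whether acetate raises acetylation while the inhibitor is present, which these two arms answer. Pairing accounts for baseline differences among isolations, total H3 for loading, and coding for reader bias.

There is no reason to change the treatment, and it should go ahead as written. Higher H3 acetylation with acetate is the expected result. Confidence is high that the comparison is fair, and moderate that the increase will be large enough to resolve with four pairs.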